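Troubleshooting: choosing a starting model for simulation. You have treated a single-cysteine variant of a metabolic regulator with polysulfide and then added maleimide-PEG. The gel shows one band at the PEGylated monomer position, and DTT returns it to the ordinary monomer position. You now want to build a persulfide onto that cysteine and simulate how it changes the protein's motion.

First run an unlabeled aliquot of the treated protein on non-reducing SDS-PAGE, without boiling. Divide dimer intensity by dimer plus monomer intensity to estimate crosslinking. Labeling can break a sulfur bridge between subunits, so even a completely dimeric sample can produce your two lanes. They support sulfur incorporation but cannot choose your model. If the unlabeled protein is monomeric, a persulfide or longer chain is reasonable. If it is dimeric, model linked subunits, treating the bridge structure as provisional and checking its sulfur content by intact mass. A mixture calls for both models.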